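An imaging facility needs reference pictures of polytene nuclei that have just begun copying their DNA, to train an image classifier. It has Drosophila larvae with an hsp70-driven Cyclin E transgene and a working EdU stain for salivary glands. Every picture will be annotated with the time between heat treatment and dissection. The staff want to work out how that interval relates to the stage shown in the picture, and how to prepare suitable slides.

A nucleus sampled at time t, having entered S phase at time d, has replicated for t − d. One sampling time therefore represents one stage only if d varies little. The standard 37 °C makes d longer and more variable, probably because blocked transcription restarts unevenly. At 35 °C, d runs from about 70 to 90 minutes after heating.

It follows that you should heat for 30 minutes at 35 °C and dissect 70–90 minutes afterward. Natural S phases ignore this clock, so take larvae on the verge of pupation, when few remain. These times are approximate, so check them with a short time course.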